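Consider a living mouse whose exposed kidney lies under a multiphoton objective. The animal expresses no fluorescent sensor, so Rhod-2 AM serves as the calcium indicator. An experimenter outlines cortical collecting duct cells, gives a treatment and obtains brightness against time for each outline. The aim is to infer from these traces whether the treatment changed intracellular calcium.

Write the measured brightness as M = B + D × g(c), where B is background, D is the amount of trapped dye, and g increases with calcium c.

If D is near zero, M stays near B whatever calcium does. Injection beneath the capsule produces this condition in collecting ducts, although proximal tubules load. Inhibiting export with sulfinpyrazone does not restore D, which suggests, without proving, poor access. Hence bring the dye closer: micropuncture a distal tubule or the interstitium beside it, infuse roughly 100–200 µM, and wait half an hour. Verify D by checking that duct cytoplasm outshines that in uninjected tissue.

With D adequate and stable, (M − B)/(M₀ − B) = g(c)/g(c₀), where the subscript marks quiet intervals between peaks. This is F/F₀.

However, c varies without treatment. Flowing ducts can show spontaneous ratios near three. Therefore sample equally long windows at about 1 Hz and calculate Δ = after − before for mean ratio and peak frequency. The treatment effect is Δ(treated) − Δ(vehicle), with mice as replicates. Accept a zero only where a closing ATP challenge shows that cells could report a rise.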